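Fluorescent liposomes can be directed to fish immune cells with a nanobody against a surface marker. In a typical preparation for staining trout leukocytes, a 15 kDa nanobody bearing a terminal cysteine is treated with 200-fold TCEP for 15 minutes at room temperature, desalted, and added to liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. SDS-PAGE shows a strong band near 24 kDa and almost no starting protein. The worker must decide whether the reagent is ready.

Before accepting the batch, divide the mass gained by the mass of one PEG-lipid. Here, (24 − 15) / 3 gives three anchors, whereas the intended product would run near 18 kDa. Disappearance of the starting protein cannot distinguish these outcomes. Although the nanobody's disulfide is buried, this TCEP treatment can apparently open it, offering two extra thiols to a surface crowded with maleimide.

Repeat the preparation with reduction limited to 5 minutes at room temperature, or 15 minutes on ice, and desalt immediately. Use 4 mol% maleimide-PEG-lipid with 4 mol% methoxy-PEG-lipid. Going much lower can leave half the protein or more unattached.

After coupling and quenching with cysteine, run undialyzed samples beside free nanobody and the original preparation. Select conditions in which most protein is conjugated and most conjugate lies near 18 kDa. Then test staining on marker-positive and marker-negative cells, including competition with free nanobody.

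These starting values rest on limited gel evidence and need checking for each nanobody. Extra anchors are not proven to impair binding, and an exact count requires mass spectrometry.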